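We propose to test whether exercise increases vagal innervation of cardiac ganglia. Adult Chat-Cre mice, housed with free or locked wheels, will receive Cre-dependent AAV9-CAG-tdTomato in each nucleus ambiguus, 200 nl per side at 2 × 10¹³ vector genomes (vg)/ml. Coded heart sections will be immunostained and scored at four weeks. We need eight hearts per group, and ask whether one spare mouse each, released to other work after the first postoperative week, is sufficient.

Observer bias is the usual objection to innervation scores, but coding the sections answers it. My concern is that the head count becomes final after one week, although a heavy dose will sit in a vital structure for four. Early recovery measures how well animals withstand an operation. It says little about a treatment that goes on acting, so an allowance based on it misses any later losses.

Here the injection lies among circuits for breathing, swallowing and blood pressure, and the spares will be gone with three weeks still to run. You could finish well short of eight hearts. If runners and sedentary mice tolerate the injection differently, you would also be comparing differently selected survivors.

AAV in the ventrolateral medulla is reported to cause sudden toxicity two to three weeks after injection. Neither its cause nor its frequency is known, so I can't convert it into a number of spares. Lower the dose first. Mix 1 µl of stock with 9 µl of cold sterile PBS to give 2 × 10¹² vg/ml, and inject 50 nl at each of three sites about 300 µm apart, on the right only. This is reported to avoid the toxicity and still label axons in cardiac ganglia. Take a pilot group through all four weeks, checking weight, breathing and activity daily against preset humane endpoints. Then set the number of spares, and keep them until the last perfusion.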